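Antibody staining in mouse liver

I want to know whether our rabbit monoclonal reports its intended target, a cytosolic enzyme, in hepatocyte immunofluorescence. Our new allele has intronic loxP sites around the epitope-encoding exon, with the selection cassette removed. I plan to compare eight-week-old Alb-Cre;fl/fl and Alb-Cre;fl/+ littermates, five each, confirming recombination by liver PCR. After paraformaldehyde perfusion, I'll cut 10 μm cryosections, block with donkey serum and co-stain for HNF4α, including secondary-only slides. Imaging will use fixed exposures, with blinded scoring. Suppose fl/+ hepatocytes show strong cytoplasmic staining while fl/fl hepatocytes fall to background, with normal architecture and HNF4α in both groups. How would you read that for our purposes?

A knockout control works only if the epitope has really gone from the cells being scored. Alb-Cre recombination is incomplete around birth but is usually extensive in hepatocytes by eight weeks, including polyploid ones. Liver PCR may retain an unrecombined band from other cell types, which would be expected. Incomplete deletion or long-lived protein would leave residual staining, so neither explains a fall to background. Because you delete the epitope-encoding exon, a truncated product should not confuse the result either.

The floxed allele might alter expression before recombination, although intronic sites and cassette removal make that less likely. It would matter more for a phenotype study than here, where you need only target-positive and target-negative hepatocytes. Your fl/+ animals retain a wild-type allele and stain strongly, and both groups carry Cre, so Cre itself is an unlikely explanation.

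Liver has substantial autofluorescence, particularly after aldehyde fixation, but secondary-only slides and fixed exposures account for that and for nonspecific secondary binding. A soluble enzyme can wash out of unfixed cryosections, but you fix by perfusion first, and the strong control signal shows that antigen is retained and accessible. Loss or dedifferentiation of hepatocytes could remove staining indirectly, yet normal architecture and HNF4α argue against both. It remains conceivable that deletion also abolishes a different protein that the antibody recognizes, but nothing here suggests that coincidence.

I would go ahead as planned and read this as strong evidence that the antibody reports its intended enzyme in mouse hepatocytes under these fixation, staining and imaging conditions. I am quite confident that the risk of the signal being substantially off-target is low. Any staining that persists in sinusoidal cells would not undermine that reading, since Alb-Cre should leave their gene intact.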